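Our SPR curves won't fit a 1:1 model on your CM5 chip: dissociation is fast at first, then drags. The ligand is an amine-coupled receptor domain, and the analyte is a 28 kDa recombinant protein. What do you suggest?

My best bet is a heterogeneous surface, because amine coupling attaches the receptor in mixed orientations. Capture it through a tag or a single biotin instead, aiming for an Rmax of 20 to 50 RU.

Before remaking the surface, check for analyte dimers or aggregates, which also give a slow tail, by injecting freshly gel-filtered monomer. A single peak can still hide exchanging dimers, so if the tail grows with concentration, measure the mass by multi-angle light scattering at several concentrations. Non-reducing SDS-PAGE will reveal disulfide-linked dimers.

Next, compare 30 and 100 µL/min. Flow dependence indicates mass transport and rebinding, which lower ligand density will reduce. If the reference cell also shows a tail, add 0.05% Tween-20 and try 300 mM NaCl.

Should it persist, swap ligand and analyte, or report an apparent steady-state Kd if the injections plateau, using concentrations from 0.1 to 10 times Kd. Avoid rescuing the fit with a two-state model, since extra parameters nearly always fit better.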